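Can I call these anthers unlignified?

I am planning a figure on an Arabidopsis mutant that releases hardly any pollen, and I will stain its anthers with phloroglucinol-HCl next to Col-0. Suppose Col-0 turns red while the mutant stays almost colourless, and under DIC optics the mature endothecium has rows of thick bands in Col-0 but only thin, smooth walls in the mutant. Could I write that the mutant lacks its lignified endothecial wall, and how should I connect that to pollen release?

Most people would start by reading the pale stain as a missing lignified wall and then looking for a failure to open. For your mutant, that is the right approach.

The reading can mislead when the wall is still there. Phloroglucinol mainly detects coniferaldehyde residues, and cand1-3 anthers lose almost all their staining while keeping roughly normal lignin autofluorescence. They open normally, and shed little because most of their pollen aborts. Your smooth walls change the matter. Endothecial lignin is deposited in the secondary wall bands, so their absence tells you, independently of any dye, that the lignified wall is missing.

You can build the figure in the ordinary way.

1. Collect flowers from at least three plants of each genotype, grown together. Use anthers at stage 13, when wild type has opened, since a freshly opened flower can still hold stage 12 anthers.
2. Stain both genotypes with the same fresh phloroglucinol-HCl for the same time. Photograph them promptly with identical settings, because the colour fades.
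3. Put DIC images of the endothecium beside those photographs, so that readers can see the missing bands along with the missing colour.
4. Score whether the stomium has split, and show a toluidine blue section of each genotype. The same section will show the pollen left inside.

The bands normally help to generate the force that opens a drying anther, and poor endothecium lignification is an established cause of failed opening in some secondary wall mutants. Closed stage 13 anthers full of healthy pollen would therefore complete the usual case for failed dehiscence.

With the images you describe, write that the mutant lacks its lignified endothecial thickenings, and go ahead with the dehiscence figure.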